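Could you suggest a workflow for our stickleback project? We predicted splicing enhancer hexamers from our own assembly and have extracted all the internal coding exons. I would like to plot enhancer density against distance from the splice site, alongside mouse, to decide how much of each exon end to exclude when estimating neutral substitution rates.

Most people would scan straight away with the stickleback hexamers, but a native prediction can favour sequence that exon ends avoid, flattening or inverting your curve. First check whether yours are A-rich and C-poor, like many verified enhancers. Then regress each amino acid's frequency on boundary distance over codons 2 to 34, and rank-correlate those slopes with the enrichment of its codons in your hexamers. The correlation should be negative. If both checks fail while stickleback and mouse slopes agree, use the human list for both, provided it passes that correlation test.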